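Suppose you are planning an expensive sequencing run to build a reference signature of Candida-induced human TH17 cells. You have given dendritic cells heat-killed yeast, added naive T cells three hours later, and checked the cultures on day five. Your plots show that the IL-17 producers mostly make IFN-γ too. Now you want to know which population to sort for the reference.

Hold off on booking the sorter, because your signature could end up describing your timetable. At three hours, those dendritic cells were still many hours from activating TGF-β, so your T cells set off without the signal that keeps IFN-γ down. Go back to the same donors and run three-hour and forty-eight-hour priming side by side. Put active TGF-β1, at 20 ng/ml, into extra three-hour co-cultures. Do the double producers shrink to a minority both ways? Then sort IL-17+ cells from the long-primed cultures, and label your reference with that priming time.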